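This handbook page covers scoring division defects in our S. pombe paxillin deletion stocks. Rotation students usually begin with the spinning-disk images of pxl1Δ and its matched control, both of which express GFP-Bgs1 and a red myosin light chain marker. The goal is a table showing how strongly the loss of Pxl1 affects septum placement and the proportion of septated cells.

1. Treat the existing images as probably underestimating Pxl1's contribution, because GFP-Bgs1 partly relieves the mutant's sliding and septation defects.
2. Grow both strains alongside counterparts with untagged Bgs1 and otherwise identical markers. A tagged control cannot cancel a benefit that only the mutant receives.
3. Score all four with Calcofluor White, so that detection is independent of GFP.
4. Tabulate the mutant-minus-control difference without GFP-Bgs1 as your result. Any shrinkage in the tagged pair estimates the rescue.
5. Compare against unmarked pxl1Δ too, since the red marker could also alter the phenotype.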